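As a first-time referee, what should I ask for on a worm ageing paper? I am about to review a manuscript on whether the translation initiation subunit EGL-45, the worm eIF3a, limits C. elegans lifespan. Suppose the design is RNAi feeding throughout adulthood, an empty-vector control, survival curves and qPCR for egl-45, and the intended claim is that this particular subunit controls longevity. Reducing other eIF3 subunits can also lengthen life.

Ask the authors to measure the closest eIF3 partners in the egl-45 RNAi animals. Without that, longer life cannot be assigned to this subunit, because the worms might also be short of another whose loss has the same effect.

Such losses can rival a direct knockdown. In fly larval motor neurons, Rbp RNAi reduces unc-13 mRNA by roughly half and active-zone Unc-13A by roughly two-thirds, with cac and Rim mRNA falling as well. It would be overreaching to tell the authors that worm eIF3 must do likewise, so request the following measurements.

1. They should assay two or three partners, such as eif-3.B and eif-3.C, together with egl-45 and an unrelated gene. The qPCR should be efficiency-corrected and normalized to two references that are stable under this treatment.
2. Controls should match in strain, age, bacterial host, vector backbone and feeding time. Direct RNAi against the main partner will provide a benchmark.
3. They should use enough independently grown populations to detect a 30–50% reduction, and give confidence intervals. A partner whose interval still allows a substantial loss has not been shown to be preserved, whatever the P value.
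4. They should quantify partner proteins by antibody staining before describing those as unaffected.
5. If a partner is reduced, restoring it during egl-45 RNAi is worth attempting, as it might show how much of the lifespan change belongs to that partner. A different egl-45 perturbation that spares it could show whether longevity arises without its loss. That perturbation needs the full panel too, since it may spare one partner and lower another.

Tell the editor how you will read the outcome. Stable partners would make EGL-45 the leading explanation, while a reduced partner would require the title and abstract to describe a combined perturbation until the contributions are separated. For the design you outline, recommend major revision with the partner measurements as a condition.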